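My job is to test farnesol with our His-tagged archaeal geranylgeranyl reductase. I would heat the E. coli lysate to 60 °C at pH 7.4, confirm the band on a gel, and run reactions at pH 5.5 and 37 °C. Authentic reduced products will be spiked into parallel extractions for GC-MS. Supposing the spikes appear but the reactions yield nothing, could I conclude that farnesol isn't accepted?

Losing product during extraction is the obvious fear, but the spikes would dispose of that. What bothers me is that my evidence for having enzyme predates a change of conditions. A check can't reveal a loss that happens afterwards, so missing catalyst can pass for missing reactivity.

My gel describes pH 7.4. On thin evidence, and for unproven reasons, this reductase mostly comes out of solution at pH 5.5 once it has been heat-enriched. I could therefore reject farnesol without having fairly tested it.

To make a blank meaningful, I'll use unheated, cobalt-purified enzyme, which tolerates the acid. I'll elute at pH 7.4 and lower the pH only in the reaction mix. Before committing the batch, I'll keep an aliquot under assay conditions for the full incubation, centrifuge it, and run both fractions on a gel. I need the band in the supernatant, and turnover of a known substrate.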